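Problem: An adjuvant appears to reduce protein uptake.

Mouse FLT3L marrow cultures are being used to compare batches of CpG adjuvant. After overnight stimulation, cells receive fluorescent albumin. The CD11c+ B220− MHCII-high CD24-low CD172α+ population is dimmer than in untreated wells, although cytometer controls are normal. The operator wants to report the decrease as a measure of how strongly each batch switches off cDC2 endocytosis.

Likely cause: The gate holds different cells after treatment. In resting cultures, around half may be CD115+ CX3CR1+ DC precursors with high uptake and little priming ability. Overnight CpG depletes them and increases mature cDC2s, so average fluorescence can fall without any cDC2 reducing its uptake.

Remedy: Compare batches within CD115− CX3CR1− cells.

1. Add CD115, CX3CR1 and CD83 to the stain, along with a viability dye. Keep harvested cells cold, since CD115 is easily lost.
2. Inside the original gate, separate double negatives from double positives using fluorescence-minus-one controls. Neither MHCII nor Zbtb46 can substitute, because precursors express both.
3. Divide double negatives into immature CD83− and mature CD83+ cDC2s.
4. Measure one-hour uptake at 37°C and 4°C in each subset.
5. Report subset frequencies beside uptake for every batch and the untreated control.

Interpretation: A decrease within a cDC2 subset supports reduced endocytosis. A decrease seen only in the pooled gate points to composition. Estimates of precursor abundance come from a single laboratory, so establish your own baseline.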